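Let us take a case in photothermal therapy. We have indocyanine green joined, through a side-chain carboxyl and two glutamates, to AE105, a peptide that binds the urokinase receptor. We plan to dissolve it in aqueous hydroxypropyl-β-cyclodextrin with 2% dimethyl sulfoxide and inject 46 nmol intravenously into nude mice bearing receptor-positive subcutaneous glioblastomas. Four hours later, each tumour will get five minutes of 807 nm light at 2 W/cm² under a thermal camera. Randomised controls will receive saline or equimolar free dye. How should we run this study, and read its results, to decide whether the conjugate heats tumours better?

You might wonder whether attaching the peptide spoils the dye as a heater. A side-chain linkage leaves the chromophore intact, and indocyanine green already releases most absorbed energy as heat. Aggregation could shift its absorption, but cyclodextrin and the charged glutamates work against that. Any modest loss should be outweighed by delivery, since free dye clears through the liver within minutes and little will remain at four hours. Comparing spectra and heating of equimolar solutions in serum would confirm this.

The laser alone will also warm tissue at 2 W/cm², possibly by several degrees or more. However, a rough uptake of a few percent of the dose per gram gives around 1 µM dye, enough to add absorption comparable to the tissue's own, and your saline group measures that background.

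Go ahead as planned, using the same vehicle for both dyes and matching tumour size, spot size, anaesthesia and starting temperature. Compare the temperature rise over five minutes, remembering that the camera reads the skin surface. I would expect the conjugate to heat most, with free dye close to saline. A rise exceeding both controls shows better tumour heating at this dose and time. Attributing it specifically to receptor binding would need a nonbinding peptide conjugate or a blocking group.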